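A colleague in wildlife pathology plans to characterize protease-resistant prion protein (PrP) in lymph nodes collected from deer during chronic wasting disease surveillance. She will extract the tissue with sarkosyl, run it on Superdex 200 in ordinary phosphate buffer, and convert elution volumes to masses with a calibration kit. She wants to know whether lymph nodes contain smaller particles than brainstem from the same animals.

The plan needs an independent measure of size. After treatment with dodecyl maltoside and sarkosyl, certain prions from late-disease rodent brain are retained on this resin in detergent-free buffer. They appear near 66 kDa albumin, yet most of their PrP sediments ahead of a 665 kDa marker. Whether deer prions in sarkosyl do likewise is an open question, and reports from different labs conflict, so she should test both tissues.

She should layer each load and column peak on a 4–48% iodixanol gradient, matching sample density to the top, and spin for 1 h at 200,000 × g and 4 °C with 15–665 kDa standards. This bounds size, subject to particle shape and density. If she adds light scattering, a sarkosyl-only injection will show which signal micelles can explain.

She should not presume that everything is large, either. Surveillance can catch early infections, a stage at which some labs find mainly small oligomers.

I recommend going ahead with the gradients added, and calling the lymph node particles smaller only if sedimentation bears that out.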